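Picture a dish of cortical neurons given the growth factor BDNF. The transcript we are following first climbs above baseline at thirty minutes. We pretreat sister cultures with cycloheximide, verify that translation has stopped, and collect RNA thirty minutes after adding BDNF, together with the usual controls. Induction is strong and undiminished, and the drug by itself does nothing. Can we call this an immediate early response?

Yes, we can. You would hesitate if the only sample came long after the rise began, because a transcript held back by cycloheximide can make up the ground later. But we collected these neurons right at onset, before any such recovery could hide a delay. So do the usual arithmetic on linear values. Subtract the untreated level from both stimulated levels, divide the increase with drug by the increase without, and take that from one. We get roughly zero inhibition, well under the customary 20%, and we record the transcript as immediate early.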